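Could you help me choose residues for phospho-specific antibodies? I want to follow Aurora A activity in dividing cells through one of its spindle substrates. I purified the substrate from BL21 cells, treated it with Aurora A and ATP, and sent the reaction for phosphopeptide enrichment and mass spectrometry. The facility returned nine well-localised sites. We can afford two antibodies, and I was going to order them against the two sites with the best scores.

Hold the order until you know which sites Aurora A produces. A high score supports a phosphate's position, but protein from bacteria can give equally convincing sites with no kinase added. You could buy an antibody that reports nothing about Aurora A.

1. From one substrate batch, prepare at least three ATP incubations with kinase and three without. Background is intermittent, so a lone control can easily miss it.
2. Spike in β-casein, then digest, enrich and analyse every tube alike, running the controls first.
3. Count each site's detections in both groups. Integrate its peptide peaks in every run, even without an identification, and divide by the spike signal.
4. Shortlist only sites that consistently exceed the controls by more than the replicate variation.
5. Confirm your two favourites by comparing radiolabel incorporation into wild-type protein and alanine mutants.

Some laboratories see little background, while elsewhere it may approach half the sites, so let your controls settle it for this batch. You will still need to show that each signal depends on Aurora A in cells.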